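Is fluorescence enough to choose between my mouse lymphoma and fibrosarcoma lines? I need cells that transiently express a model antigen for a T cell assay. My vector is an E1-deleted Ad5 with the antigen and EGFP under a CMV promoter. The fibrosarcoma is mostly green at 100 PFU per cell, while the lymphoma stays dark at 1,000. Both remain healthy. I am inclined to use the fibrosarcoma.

The usual approach is to choose the line that glows, and its flaw is that darkness does not always mean the virus stayed outside. That matters with E1A-intact oncolytic adenoviruses. Mouse tumor cells can express E1A from those viruses without visible reporter or killing, raise MHC I and CD80, and still make responsive tumors. For immune studies of that kind, an E1A blot should decide which lines stay.

Your vector is E1-deleted, however. It has no E1A to express, so a blot would be blank whether or not it entered. You also need the transgene itself, and EGFP is a reasonable guide to whether the cells express what the vector carries.

Go ahead with the fibrosarcoma. Titrate around your current dose, measure the green fraction among live cells against an untransduced sample, and take the lowest dose that gives enough expression with good viability. Confirm that the antigen is made, and include a vector lacking the antigen in your T cell assay. Healthy cultures are expected with a replication-defective vector, and you can set the lymphoma aside.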